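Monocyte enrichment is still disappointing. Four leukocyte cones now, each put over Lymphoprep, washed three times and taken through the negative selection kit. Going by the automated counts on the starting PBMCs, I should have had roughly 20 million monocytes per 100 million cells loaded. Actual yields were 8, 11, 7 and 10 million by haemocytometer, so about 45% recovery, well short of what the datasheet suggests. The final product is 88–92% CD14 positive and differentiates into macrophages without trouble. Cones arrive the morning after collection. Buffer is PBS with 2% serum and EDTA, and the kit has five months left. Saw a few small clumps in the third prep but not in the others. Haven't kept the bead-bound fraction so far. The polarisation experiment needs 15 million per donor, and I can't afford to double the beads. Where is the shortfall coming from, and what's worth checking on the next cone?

My best bet is that you're starting with fewer monocytes than you think. Day-old cones often carry neutrophils into the PBMC layer, and isolation makes them release myeloperoxidase. If your analyser classifies by peroxidase, as the ADVIA 120 does, some then count as monocytes, so use only its baso channel total. You're also comparing two counting methods. If monocytes are really 13%, recovery is already about 70%.

Next likeliest is platelets coating monocytes, which the kit's platelet antibodies, if included, then remove. Sticking to plastic or clumping comes third.

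On the next cone, count input, product and bead-bound fraction by one method, staining for CD45, CD14, CD16, CD66b and CD41. Low input CD14 means overestimation, with CD66b showing any neutrophils, while CD41-positive monocytes on the beads implicate platelets. For those, add two washes at 120 g for 10 minutes, brake off, and omit any optional platelet removal cocktail. If cells are unaccounted for, use polypropylene and cold buffer.

Otherwise, 15 million needs about 200 million PBMCs, so use plastic adherence for all donors or scale down the wells.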